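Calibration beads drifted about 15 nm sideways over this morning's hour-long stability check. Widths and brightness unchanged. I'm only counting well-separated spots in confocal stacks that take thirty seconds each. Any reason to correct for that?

No, there's no need to correct for it. Drift of 15 nm per hour works out to about 0.13 nm during a thirty-second stack, over a thousand times smaller than a confocal spot roughly 200 to 250 nm wide. Even if the whole 15 nm happened in one jump, it wouldn't make you lose a well-separated spot or count it twice.

The unchanged widths and brightness are reassuring too. Note the result in your instrument log, keep the same warm-up routine, and go ahead with your counting.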